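**Handout: Reading corrected measurements**

A virologist would naturally assume that a reporter gene with a better normalised score is producing more. Yet when two reporters compete in a virus-free influenza assay, extra polymerase can raise the weaker one's score while lowering its output. Its reference, the same reporter tested alone, falls too, possibly because a partner protein runs short.

Plant biologists read hormone signalling from the loss of a degradable fluorescent protein relative to a stable one. At the centre of the Arabidopsis shoot tip, this ratio can dip even when the degradation tag is absent. Nobody knows why, but taking the dip at face value overstates signalling.

These cases share a pattern: a ratio shifts without the event it supposedly reports, because its two terms do not keep step.

**Exercise**

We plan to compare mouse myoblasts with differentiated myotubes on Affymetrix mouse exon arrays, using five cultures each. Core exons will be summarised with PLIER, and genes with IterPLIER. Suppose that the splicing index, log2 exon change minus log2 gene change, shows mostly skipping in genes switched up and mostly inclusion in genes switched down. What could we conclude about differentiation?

**Solution**

The exon corresponds to the competing reporter or degradable protein, and the gene estimate to its reference. If that estimate exaggerates movement in both directions, subtraction leaves negative values in rising genes and positive values in falling ones. The apparent splicing programme could be expression alone.

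On human arrays, IterPLIER gene changes do outrun PLIER exon changes. In mouse this is a strong suspicion, so withhold the conclusion and test it. The plant sensor needs a control line, but here the existing files suffice. Summarise exons and genes again, both with RMA, and plot the index against gene change for each pipeline. If summarisation was responsible, the negative correlation should move to near zero, and skipping and inclusion should become more balanced in both classes of gene.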